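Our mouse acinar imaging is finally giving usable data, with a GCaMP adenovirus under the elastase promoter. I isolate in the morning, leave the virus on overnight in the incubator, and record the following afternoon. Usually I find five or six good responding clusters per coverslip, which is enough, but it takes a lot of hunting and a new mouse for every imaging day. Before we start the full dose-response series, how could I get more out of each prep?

I'd first get more clusters into each field. Let them settle by gravity through medium with 4% BSA to remove debris, then plate a concentrated 20 to 50 microlitre drop on a small Cell-Tak-coated spot. Allow about 30 minutes for attachment before topping up. This also stretches each prep across more coverslips.

Record at 10x or 20x if whole-cell signals are enough, using a quick tile scan to save positions. Choose by morphology and baseline fluorescence, since picking responders biases the curve. Run three or four ascending doses per coverslip with washouts, finishing with a maximal stimulus, and check against single doses for desensitisation.

If green clusters are scarce, compare your current virus dose with threefold more, or try CMV-GCaMP, which usually expresses faster and more strongly. If they are green but unresponsive, digest more gently and include soybean trypsin inhibitor overnight. I wouldn't stretch to a second day, as acini lose responsiveness.

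You could also load spare cells with Fluo-4 AM on isolation day to find the dose range. Settle any changes in one pilot prep, then cover every dose in each mouse, since mice are your replicates.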